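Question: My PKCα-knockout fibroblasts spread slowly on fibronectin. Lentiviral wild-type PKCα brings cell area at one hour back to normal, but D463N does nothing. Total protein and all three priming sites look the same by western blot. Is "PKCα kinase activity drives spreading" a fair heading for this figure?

Best answer: Try D463H before using that heading. Normal priming does not guarantee that D463N keeps its non-catalytic functions. Its ATP affinity is down more than 1,000-fold, against roughly 100-fold for D463H, which is just as inactive but copies or exaggerates wild-type behavior.

Measure spreading with vector, wild type, and both mutants at equal expression. Get ATP and ADP affinities by titrating the purified proteins, then estimate ATP occupancy as [ATP]/([ATP] + Kd). Also give cells 500 nM PMA for 0, 4, and 24 hours, and favor the mutant whose dephosphorylation, degradation, and solubility in 1% Triton X-100 resemble wild type.

If either restores spreading, catalysis is dispensable under those conditions. D463H could bypass the normal route, though, so look for overshoot at endogenous levels. If neither does and one is regulated normally, your heading is better supported. Back it with acute inhibition, bearing in mind that ATP-competitive drugs shift conformation too.

Results differ among labs and come mostly from one glioma line, so confirm the contrast in your fibroblasts.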